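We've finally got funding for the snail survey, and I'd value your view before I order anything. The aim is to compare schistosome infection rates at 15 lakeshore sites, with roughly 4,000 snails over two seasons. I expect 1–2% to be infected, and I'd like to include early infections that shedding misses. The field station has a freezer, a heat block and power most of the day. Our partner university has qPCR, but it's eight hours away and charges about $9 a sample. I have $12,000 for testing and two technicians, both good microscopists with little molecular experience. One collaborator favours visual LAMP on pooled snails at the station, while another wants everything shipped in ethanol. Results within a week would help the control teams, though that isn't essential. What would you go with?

I'd screen by shedding and crushing at the station, then ship pooled tissue in ethanol for qPCR. That suits your microscopists, gives the control teams quick results, and leaves the early infections to an experienced lab.

Testing individually would cost $36,000, but 400 pools of ten cost $3,600. At 1–2% prevalence, expect about 40–75 positive pools. Retesting their members adds $3,600–6,750, leaving at least $1,650 for supplies and transport. Check that the $9 includes extraction. If not, skip retesting and estimate prevalence from the pools.

Pool by site, date and snail species, keeping half of each snail, cut lengthwise, separately. Use at least five volumes of 95% ethanol, change it after a day, and bleach and rinse tools between snails. Ask for an inhibition control and a pilot showing that one lightly infected snail is detectable among nine negatives. Confirm species in positives if livestock schistosomes occur locally.

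LAMP is better if treatment decisions come to depend on finding early infections within days. It would need training, separate preparation and amplification areas, unopened reaction tubes and some qPCR checking.

With about 270 snails per site, you'll find only three to five positives at each, so only large differences will show. Plan now to group sites by habitat or water contact.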